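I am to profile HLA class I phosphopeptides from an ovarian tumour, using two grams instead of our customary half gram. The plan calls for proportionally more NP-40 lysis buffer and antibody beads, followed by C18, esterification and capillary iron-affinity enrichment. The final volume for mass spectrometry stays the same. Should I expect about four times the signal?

I would be concentrating everything that survives preparation, wanted or otherwise. When some of that hampers detection, extra input can bring less signal. A vaccine preservative similarly rides onto an antibody assay plate and lowers its signal, possibly by harming the reagents.

My passengers would be detergent and polymers, which C18 can carry through and which probably suppress ionization. So I can't count on a fourfold gain, and might mistake a poor yield for a tumour that displays little. C18 may lose hydrophilic peptides as well.

I'll substitute a hydrophilic interaction (HILIC) tip, binding in 90% acetonitrile with 20 mM ammonium formate at pH 3 and eluting with 50% acetonitrile/0.2% acetic acid. The benefit is thinly documented, so I'll spike phosphopeptide standards first to check recovery. More tissue also means more DNA to plug the capillary, so the lysis buffer gets 100 U/mL Benzonase and 2 mM MgCl₂. Each of my two esterifications will stop at 15 minutes.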